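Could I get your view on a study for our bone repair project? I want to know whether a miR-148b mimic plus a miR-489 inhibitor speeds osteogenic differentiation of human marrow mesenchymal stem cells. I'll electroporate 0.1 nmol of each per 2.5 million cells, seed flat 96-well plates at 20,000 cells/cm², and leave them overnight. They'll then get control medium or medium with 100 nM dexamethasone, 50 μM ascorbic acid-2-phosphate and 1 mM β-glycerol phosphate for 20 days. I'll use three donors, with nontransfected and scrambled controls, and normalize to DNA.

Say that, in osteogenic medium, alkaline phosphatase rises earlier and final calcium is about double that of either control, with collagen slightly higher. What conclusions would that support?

That would support the conclusion that the miR-148b mimic and miR-489 inhibitor together speed osteogenic differentiation and increase mineralization of human marrow MSCs in osteogenic medium, provided the pattern holds across your three donors.

Alkaline phosphatase is an early marker, so its earlier rise speaks to timing, and the doubled calcium shows that the head start carries through to mineral deposition. The small collagen increase fits, though I'd lean on it least. Beating both controls means that electroporation or simply carrying an oligonucleotide doesn't explain the effect, and normalizing to DNA accounts for differences in cell number. Your 1 mM β-glycerol phosphate is also low enough that nonspecific precipitation is an unlikely source of the calcium.

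Since this is for bone repair, I did pause over the flat plates, because stiff plastic itself influences osteogenesis. But every group grows on the same surface, so it can't be the source of the difference on its own, and the oligonucleotides go in before seeding, so the plate doesn't determine delivery. The size of the benefit might differ in a scaffold, but that is a later question and doesn't alter what this comparison tells you. Monolayers are a sensible way to ask whether these cells differentiate faster.

I'd run it as planned and report that the combination makes the cells respond to osteogenic cues sooner, with about twice the calcium per unit of DNA by day 20.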